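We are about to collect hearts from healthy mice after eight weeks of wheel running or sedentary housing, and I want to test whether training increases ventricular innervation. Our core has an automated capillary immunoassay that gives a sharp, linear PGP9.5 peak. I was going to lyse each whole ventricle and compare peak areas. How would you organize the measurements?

Save a midventricular slice from every mouse and make fiber density your primary outcome. PGP9.5 is the enzyme UCHL1, and cardiomyocytes contribute around three quarters of it even in uninjured mouse hearts. Capillary separation cannot distinguish their protein from that of nerves.

Your peak's fold change would be R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. If f were 0.2, a 25% rise outside nerves would look identical to doubled innervation. Evidence for the share is thin and does not cover exercise. You would need denervated or cell-specific knockout hearts to establish it.

Stain anatomically matched sections for PGP9.5, troponin T and an independent nerve marker such as tyrosine hydroxylase. Set thresholds against muscle in both groups and retain only fibers outside myocytes. Divide their area by myocardial area, average per animal, and express this relative to the sedentary mean. Measure myocyte size too, because training can enlarge the cells and dilute density. Report any capillary results as total myocardial UCHL1.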